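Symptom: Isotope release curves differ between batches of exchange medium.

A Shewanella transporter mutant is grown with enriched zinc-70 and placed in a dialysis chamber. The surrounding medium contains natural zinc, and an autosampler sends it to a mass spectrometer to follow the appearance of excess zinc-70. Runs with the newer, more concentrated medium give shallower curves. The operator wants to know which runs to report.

Such curves can arise when natural zinc enters faster than cells can expel it, inhibiting them or diluting the label awaiting export. Sampling only the medium hides this buildup. Measure the mutant's half-inhibitory concentration for growth, then test several chase levels starting near a tenth of it, still far above the label. Digest cells before and after each run and sum all zinc isotopes. Where slower release accompanies soaring cellular zinc, report a lower dose instead. The slowdown is established mainly with radiotracer, so confirm it with your own time courses.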